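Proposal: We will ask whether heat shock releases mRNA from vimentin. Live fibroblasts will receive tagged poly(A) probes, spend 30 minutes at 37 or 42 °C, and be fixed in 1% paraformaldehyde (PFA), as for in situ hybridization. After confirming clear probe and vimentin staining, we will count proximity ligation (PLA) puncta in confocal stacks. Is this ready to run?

Review: Not yet. Your quality check examines each component separately, while your measurement requires them to react together. A preparation can pass the first test and still perform poorly in the second.

Here, PFA can leave both stains looking good while undercounting contacts, possibly because crosslinks mask epitopes or hinder the reaction. A depressed baseline would leave less room to detect release.

Since hybridization precedes fixation, fix for the protein. For vimentin, limited evidence shows more PLA signal with methanol and acetone than with 1% PFA, even in cytoskeletal buffer, without detectable probe loss. Use methanol for 10 minutes, then acetone for 2, conventionally at −20 °C. Before the heat shock series, compare both fixations by PLA puncta per probe volume, with untagged-probe and filament-depolymerization controls for each.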